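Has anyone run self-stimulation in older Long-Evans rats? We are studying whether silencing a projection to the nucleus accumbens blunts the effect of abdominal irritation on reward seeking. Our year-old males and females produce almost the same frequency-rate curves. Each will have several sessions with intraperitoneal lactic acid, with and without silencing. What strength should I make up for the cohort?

You may need two strengths, however alike those curves look. Young Fischer 344 females need around one third of the male concentration (1.8% against 5.4%), and a single 5.4% injection may all but stop them responding, leaving them below baseline two weeks afterward. That warning has slim support, and other labs report mixed sex effects, so test your own strain and age. Work upward from dilute acid in each sex, stopping at comparable, partial reductions in maximal rate. Retest only rats back at their original baselines, and assess silencing within each sex.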